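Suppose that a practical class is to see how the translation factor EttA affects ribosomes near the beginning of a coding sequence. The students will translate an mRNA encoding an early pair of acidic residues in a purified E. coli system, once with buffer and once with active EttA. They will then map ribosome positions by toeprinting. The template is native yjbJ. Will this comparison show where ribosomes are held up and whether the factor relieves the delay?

The choice of yjbJ settles the design. In purified reactions this mRNA gives a toeprint at its acidic motif with buffer alone, and active EttA clears it.

Some other targets are less obliging. They yield more protein with EttA but leave no motif band in its absence, and aceB leaves none with the active factor either. Such templates need an additional reaction with 5 µM EttA-EQ2, an ATPase-deficient mutant that reveals the site. On yjbJ the site is already visible, and EQ2 gives only a faint band, so the ordinary comparison is the right one.

First, prepare native yjbJ mRNA and a partner in which both acidic residues are changed to Asn or Gln. The partner lets students tell a band caused by the motif from other stops.

Second, assemble reactions with the PURExpress ΔRibosome kit, using 1 µM mRNA and 2 µM EttA-free ribosomes. Ribosomes carrying EttA would compromise the buffer control. Give each template one reaction with buffer and one with 5 µM active EttA. Set up a separate reaction with retapamulin or thiostrepton to mark the start codon.

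Third, incubate for 15 minutes at 37 °C. Extend a labelled downstream primer with reverse transcriptase, which stops when it meets a ribosome, and separate the products on a denaturing gel beside a sequencing ladder.

Fourth, find the initiation band and look farther into the coding sequence for a band in the native buffer lane. Assign it to the motif only if the neutralised partner lacks it. It may map to a codon next to the acidic pair. Then check that active EttA clears the same band.

The class should go ahead with buffer and active EttA, and the instructor need not prepare any EQ2.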